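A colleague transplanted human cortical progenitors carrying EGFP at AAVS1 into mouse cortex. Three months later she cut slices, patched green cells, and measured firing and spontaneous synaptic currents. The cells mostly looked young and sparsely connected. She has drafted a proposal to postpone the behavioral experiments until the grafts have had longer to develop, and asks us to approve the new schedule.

Her recordings cannot yet justify the delay. EGFP can switch off as progenitors become neurons, even at AAVS1, so she may have passed over the best-connected cells. Evidence for this bias is thin, and she should check her own tissue. Have her select neurons by human nuclear antigen and NeuN with the green channel hidden, then count how many have enough native fluorescence to target. If many are dark, she should patch dark cells, fill them and confirm human origin before rescheduling. The grafts may really be young, but her data describe only green cells.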